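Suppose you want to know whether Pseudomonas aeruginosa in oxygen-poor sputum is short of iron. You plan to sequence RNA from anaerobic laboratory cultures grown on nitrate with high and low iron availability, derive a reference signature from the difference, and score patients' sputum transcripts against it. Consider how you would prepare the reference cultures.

**1. Why might medium without iron give a misleading reference?**

In one strain at least, anaerobic growth on nitrate nearly ceases without iron, yet the starvation transcripts PrrF and pvdS scarcely rise. A signature from such cells could miss the response you want to recognise. Calprotectin, an Fe(II)-binding protein, restricts growth less when added to replete medium and lifts both transcripts about 30-fold or more, with no significant fall in cellular iron. Neither growth nor iron content therefore tells you whether cells are responding.

**2. How should you set up and test the cultures?**

Use stoppered, acid-washed glass vials, because growth in plastic resembles aerobic growth. Purge for 2 h with 5% CO2 in N2. The replete defined medium should contain 10 mM nitrate, 1 mM Ca, 5 µM Fe, 6 µM Zn, 0.3 µM Mn and 0.1 µM each of Cu and Ni.

Laboratories do not all get the same outcome, so compare three conditions yourself: replete, iron-omitted, and replete plus 10 µM human calprotectin heterodimer. Inoculate triplicates from one preculture at OD600 0.05 and harvest after 8 h at 37°C. Confirm anaerobic growth by raised nirS against an aerobic sample, using the untreated replete culture because calprotectin lowers nir transcripts. Then compare PrrF, supported by feoB and phuR. Avoid relying on pvdA, pyoverdine or antR repression, which fail as indicators in some strains under these conditions. Repeat this check for each isolate.

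**3. Which cultures and genes belong in the signature?**

Calprotectin binds other metals too, so test whether each change reverses with 5 µM heme, an iron source that restores growth. Heme-regulated genes such as phuR cannot be tested this way. If omission strongly induces PrrF, sequence those cultures, since omission costs less and is more specific to iron. If only calprotectin induces it, sequence the calprotectin cultures and build the signature from the changes that heme reverses.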